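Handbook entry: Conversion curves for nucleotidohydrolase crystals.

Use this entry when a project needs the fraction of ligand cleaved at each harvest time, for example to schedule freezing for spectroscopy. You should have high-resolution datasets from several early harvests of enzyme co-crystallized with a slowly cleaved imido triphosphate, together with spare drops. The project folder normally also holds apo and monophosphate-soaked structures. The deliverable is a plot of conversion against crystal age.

Occupancies are usually fitted using soaked product, whose phosphate may have relaxed away from the attack axis. That leaves density unexplained and can distort the curve.

1. Age spare co-crystals without replenishing analogue, because product made there can stay in its post-inversion pose without ordered metal or leaving group.
2. Confirm that omit maps show only monophosphate, which establishes completion, and build it afresh.
3. Compare it with the soak, since the evidence covers only one enzyme.
4. Refine substrate at q and aged product at 1 − q, which gives each harvest's conversion.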